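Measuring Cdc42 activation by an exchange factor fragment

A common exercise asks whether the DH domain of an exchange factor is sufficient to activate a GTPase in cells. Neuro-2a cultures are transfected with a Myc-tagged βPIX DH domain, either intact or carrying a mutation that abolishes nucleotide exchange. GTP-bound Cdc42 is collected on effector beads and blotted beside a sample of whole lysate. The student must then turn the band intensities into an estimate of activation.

These bands report endogenous exchange factors as well as the transfected one. Non-muscle myosin II inhibits Dbl-family factors through their DH domains, so even a dead domain can increase Cdc42-GTP, apparently by displacing them from myosin. Using the mutant as the baseline conceals this. Instead, divide bound by total Cdc42 and normalize both constructs to a tag-only transfection. Then precipitate native βPIX through an epitope outside the domain and look for reduced myosin IIB per unit recovered. Reports conflict, so verify the effect in each cell line.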